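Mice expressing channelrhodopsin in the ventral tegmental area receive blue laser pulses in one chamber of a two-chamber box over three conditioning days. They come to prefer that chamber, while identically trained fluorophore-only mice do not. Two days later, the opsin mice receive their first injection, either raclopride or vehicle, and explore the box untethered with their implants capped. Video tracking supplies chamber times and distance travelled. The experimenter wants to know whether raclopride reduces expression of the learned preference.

The right comparison follows from what contributes to each score. When a drugged animal receives visible light, its behaviour can include a response to light delivery that exists only under the drug. Separating that from an optogenetic effect requires opsin-free animals given the same drug and light.

Here, all laser exposure ended before the first injection, and the mice are tested untethered. There is no light delivery for raclopride to interact with, so that term is zero.

Define P as time in the paired chamber minus time in the other chamber. Let M be the preference left by training, and D the change caused by raclopride at test. With random assignment, the expected scores are:

P(vehicle) = M

P(raclopride) = M + D

Subtracting gives D = mean P(raclopride) − mean P(vehicle).

Go ahead with the ordinary comparison between the two opsin groups, using Welch's t-test and a confidence interval. The drug-free fluorophore mice already address whether light alone produces conditioning. As usual with raclopride, check that the animals moved enough to sample both chambers before interpreting their preference.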